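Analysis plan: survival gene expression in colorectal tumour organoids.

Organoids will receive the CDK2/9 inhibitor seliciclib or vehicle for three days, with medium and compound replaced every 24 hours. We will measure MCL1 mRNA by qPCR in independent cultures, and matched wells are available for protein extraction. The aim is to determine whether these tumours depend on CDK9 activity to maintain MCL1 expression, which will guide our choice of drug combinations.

The primary comparison will use early RNA. In colon cancer cells, MCL1 can drop within hours of seliciclib yet regain control levels within a day, even with polymerase II Ser2 phosphorylation suppressed. Inhibition itself may also wane despite redosing, as it can in flavopiridol-treated zebrafish. Day three alone could therefore conceal a real dependence.

Because the timing in organoids is uncertain, both arms will be sampled for RNA and protein at 2, 4, 8, 24, 48 and 72 hours. Blots will cover phospho-Ser2, total polymerase II, CDK9 and a loading control. At each time we will calculate:

R = (phospho-Ser2 / total polymerase II in treated wells) ÷ (phospho-Ser2 / total polymerase II in vehicle wells).

Direction will be assigned from the earliest samples with R clearly below one. A return of R towards one will suggest adaptation, with CDK9 abundance used only as supporting information. Later MCL1 reversals will be labelled possible rebound regardless of R. Attribution to CDK9 will require agreement with genetic depletion confirmed at the protein level.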